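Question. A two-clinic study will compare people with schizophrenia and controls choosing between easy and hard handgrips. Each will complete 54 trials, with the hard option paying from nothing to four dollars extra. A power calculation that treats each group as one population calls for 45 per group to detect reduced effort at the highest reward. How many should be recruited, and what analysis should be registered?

Model answer. The calculation lets one label stand for people who may differ in kind. An effect confined to some of them is then weakened by the others. Canada's FRAX calculator, for example, treats one old fracture and several as the same "yes", and so understates the risk that follows several.

Here, patients who weigh the reward may be mixed with patients who always grip hard. The latter raise the group mean, so the study could miss a real high-reward deficit and find surplus effort at low reward. Extra recruitment alone would not cure that.

Always-hard responders can account for about a quarter of patients, roughly three times their share of controls, and a mixed model may not absorb them. Recruit about 60 patients and 50 controls, so that around 45 of each would remain. Since other laboratories report mixed results, register a check of the actual rates, using individual plots, counts by group and Fisher's exact test. Register the same model with and without these participants, state which is primary, and commit to reporting both sets of contrasts at each reward.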